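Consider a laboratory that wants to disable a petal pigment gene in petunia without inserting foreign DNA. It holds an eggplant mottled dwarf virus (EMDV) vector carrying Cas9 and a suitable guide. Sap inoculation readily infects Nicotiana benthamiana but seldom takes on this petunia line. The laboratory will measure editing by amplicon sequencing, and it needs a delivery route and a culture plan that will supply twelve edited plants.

Deliver the vector across a graft, and treat orientation as the main decision. Source-sink reasoning puts the target on top, where growing shoots import phloem sap. In tobacco, however, the target is edited about three times more as the rootstock, probably because infection there is more extensive. The evidence is limited and may not extend to petunia, so build both arrangements and let measured editing decide.

For the favored arrangement, wedge an N. benthamiana shoot into a decapitated petunia that retains several leaves and buds. Allow seven days of healing, then rub infected sap onto two scion leaves under insect-proof containment. In the reverse arrangement, inoculate the N. benthamiana stock. Sample young, symptomatic petunia leaves, divide indel reads by total reads, and culture the best tissue.

Leaf editing overstates plant recovery, apparently because infected cells regenerate poorly. Provisionally use the tobacco rule that the edited fraction of regenerants is about half the leaf value. If leaves read 40%, twelve edited plants require 12 / 0.20 = 60 regenerants, plus a margin. Genotype each one, and test separately for virus by RT-PCR.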